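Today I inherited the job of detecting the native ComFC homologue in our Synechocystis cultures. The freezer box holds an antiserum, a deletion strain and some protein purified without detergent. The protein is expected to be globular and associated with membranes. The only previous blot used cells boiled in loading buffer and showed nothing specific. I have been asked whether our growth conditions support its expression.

An empty lane like that can come from little protein, a weak antiserum, or signal lost in the heating block. I would normally suspect heat only for proteins that cross the membrane repeatedly, but a small, soluble membrane-associated protein can also vanish on boiling. The basis is just one protein and one antibody, so I need to see how this homologue behaves.

Before changing any cultures, I will sonicate wild-type and deletion cells on ice, adding protease inhibitors because I cannot count on heat to stop degradation. Once they are in reducing Laemmli buffer, I will divide the extracts between room temperature for 10–15 minutes and 95 °C for 5 minutes. Equal loads go straight onto one gel, with purified protein given each treatment. If I had room for only one condition, I would choose unheated.

I will believe a band that the deletion removes, even if it runs slightly off size. If boiling also removes it, the old blot misled us. If everything stays empty, I will try unboiled membranes and a spiked-extract detection limit before reporting "not detected."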